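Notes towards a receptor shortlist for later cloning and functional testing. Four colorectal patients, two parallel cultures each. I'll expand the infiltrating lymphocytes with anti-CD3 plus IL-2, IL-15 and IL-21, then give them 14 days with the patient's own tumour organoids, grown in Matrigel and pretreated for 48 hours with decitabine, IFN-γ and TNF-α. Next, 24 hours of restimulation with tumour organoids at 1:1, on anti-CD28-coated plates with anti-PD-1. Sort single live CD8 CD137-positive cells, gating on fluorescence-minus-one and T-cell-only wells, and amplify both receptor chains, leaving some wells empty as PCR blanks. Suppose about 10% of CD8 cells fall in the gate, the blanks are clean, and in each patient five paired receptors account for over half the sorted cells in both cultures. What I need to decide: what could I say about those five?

CD137 rises on CD8 cells after receptor engagement and is near its peak at about 24 hours, so the sort should enrich for cells that have just recognised something in the organoids. Clean blanks argue against PCR contamination, and recovering the same pairs from both cultures makes mispairing or a chance expansion in one well unlikely.

Could the antibodies, cytokines or mere organoid contact have filled the gate instead? The anti-CD3 was given at least two weeks earlier, and the CD137 it induces subsides within days. Anti-CD28 and anti-PD-1 amplify receptor signals but do little alone. Cytokines can raise CD137 somewhat, but the T-cell-only wells share that culture history, and the gate is set above their background. Antigen-independent contact would have to push about a tenth of CD8 cells past that threshold, with the five clones alone making up more than 5% of all CD8 cells. That is much more plausibly recognition following 14 days of antigen-driven expansion. Some bystanders will be sorted, and an abundant one could make the list, but that would cost one construct in a screen I am already planning.

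The sort does not identify the antigen, which could be tumour-restricted, shared with normal epithelium or induced by the pretreatment. The functional work will address that by testing cloned receptors against treated and untreated tumour organoids and matched normal organoids, with HLA class I blockade. None of this needs settling before choosing what to clone.

For each patient, I can say that these five receptors reproducibly dominate the CD8 population activated by autologous, pretreated tumour organoids. They are strong candidate tumour-reactive receptors, and all five go on the shortlist, giving twenty to clone and test.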